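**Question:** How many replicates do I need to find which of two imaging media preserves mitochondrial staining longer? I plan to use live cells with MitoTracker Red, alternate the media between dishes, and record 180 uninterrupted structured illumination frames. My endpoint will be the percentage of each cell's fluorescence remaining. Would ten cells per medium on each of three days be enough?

**Best answer:** Sample size depends on the endpoint, and yours takes the presence of fluorescence as proof of what is fluorescing. Markers can end up away from their source, creating a bias that replication won't shrink. Sparse evidence from marmosets illustrates this: sperm can glow without detectable transgene, possibly with protein from a transgenic sibling's immune cells. Counting more sperm wouldn't help.

Your misplaced glow will be in the endoplasmic reticulum, which takes up MitoTracker Red from light-damaged mitochondria. Cell totals overstate what remains useful, sometimes even increasing early, so you could select the worse medium with excellent precision.

Run a pilot, masking mitochondria frame by frame and keeping the whole-cell curve for comparison. Take frames to 20% mitochondrial loss and final retention as your endpoints, with off-target signal and swelling as separate outcomes. Check that modest threshold changes preserve the ranking, then calculate replicates from the day-to-day variation in the mitochondrial difference between media.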